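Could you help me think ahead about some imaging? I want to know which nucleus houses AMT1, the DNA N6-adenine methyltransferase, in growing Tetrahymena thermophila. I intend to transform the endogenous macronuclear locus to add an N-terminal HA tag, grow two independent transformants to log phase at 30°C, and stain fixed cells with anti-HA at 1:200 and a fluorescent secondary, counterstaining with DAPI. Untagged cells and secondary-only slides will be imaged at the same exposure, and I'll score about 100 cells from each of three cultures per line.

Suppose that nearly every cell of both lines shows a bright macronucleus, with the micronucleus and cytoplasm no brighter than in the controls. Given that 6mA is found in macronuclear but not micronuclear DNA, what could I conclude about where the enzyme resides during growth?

Two comparisons underlie this reading: tagged against untagged cells, and macronucleus against micronucleus. The first should cancel background well. With matched fixation, staining and exposure, untagged cells share the autofluorescence and nonspecific antibody binding, including any due to the large mass of macronuclear chromatin. Neither could produce a bright nucleus only in the tagged lines.

The second comparison is less even, because the micronucleus is much smaller and its chromatin more compact. Poor antibody access could hide some protein there, and the untagged control would not reveal that loss. To reverse the interpretation, though, it would have to conceal a substantial pool in nearly every cell, across all the cell cycle stages in a log-phase culture. Micronuclear proteins are routinely detectable in fixed, permeabilized Tetrahymena, and DAPI allows the micronucleus to be located even when it lies against its bright neighbour. This limits the detection of traces but is unlikely to create the whole pattern.

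Tagged cells also differ in carrying a modified protein, possibly on only some macronuclear gene copies. Incomplete replacement would mainly affect brightness. Both transformants would share any effect of the tag itself, but a short HA epitope would have to abolish micronuclear entry selectively while leaving macronuclear import efficient. That is improbable, particularly since the observed location matches the independently known distribution of the enzyme's product.

The reasonable conclusion is that AMT1 resides in the macronucleus during vegetative growth and is undetectable in the micronucleus and cytoplasm. This fits macronucleus-specific 6mA and supports enzyme localization as an explanation for the unmethylated micronuclear DNA. It does not exclude a trace or fleeting pool elsewhere, or establish where AMT1 goes during conjugation.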